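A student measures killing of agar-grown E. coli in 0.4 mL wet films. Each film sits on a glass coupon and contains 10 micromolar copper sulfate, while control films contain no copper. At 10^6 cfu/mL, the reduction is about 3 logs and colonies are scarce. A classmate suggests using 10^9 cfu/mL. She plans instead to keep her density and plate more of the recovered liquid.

1. When can extra cells leave the log reduction unchanged?

This can happen in wet films on metallic copper, possibly because the metal replenishes ions. Results vary among labs, so check densities side by side.

2. Does that apply here?

No. Copper sulfate on glass is a fixed dose, so a thousandfold more cells can bind much of it and weaken the kill.

3. How should she proceed?

She should follow her plan, correct for the volume plated, and calculate log10(control count / treated count) as usual.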